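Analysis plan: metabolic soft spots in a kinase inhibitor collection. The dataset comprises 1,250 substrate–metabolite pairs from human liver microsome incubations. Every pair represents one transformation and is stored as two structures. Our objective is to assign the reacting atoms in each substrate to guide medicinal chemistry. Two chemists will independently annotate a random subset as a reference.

Maximum common substructure (MCS) alignment will be primary, with LocalMapper, which performs similarly, as a cross-check. RXNMapper will serve only as a comparator. On pairs lacking co-reactants it gives substantially fewer exact labels, probably because it matches existing atoms to newly introduced ones and so invents bond changes. Because that ranking has limited support, we will test it against the reference subset. Exact, partial and neighbour-only fractions will be reported individually, since pooling them can reverse the order. Every partial match will be inspected for substrate atoms placed within added groups.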